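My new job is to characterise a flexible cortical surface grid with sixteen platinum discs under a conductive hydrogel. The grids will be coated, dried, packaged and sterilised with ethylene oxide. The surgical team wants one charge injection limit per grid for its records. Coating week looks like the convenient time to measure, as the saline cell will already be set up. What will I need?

I need a number that still describes the grid on the day of surgery. On platinum rings, PEDOT/PVA-taurine comes through drying and ethylene oxide with a reduced injection limit. I cannot assume the same change for our discs, but a coating-week figure could be too generous. A quick storage capacity check would not settle it, because that initially misses the loss on rings.

So I need two sessions. The first follows a day in buffered saline. The second follows at least a day of drying, then sterilisation, aeration and a full day back in saline.

Each time, I will turn up charge-balanced biphasic pulses until the voltage ending the cathodic phase, less the access voltage, is −0.6 V versus Ag/AgCl. The limit is that current multiplied by phase width and divided by geometric disc area. Keeping both sessions at 100 microseconds makes them comparable, and the ratio of each grid's sixteen-site means will show our own change.

The surgeons will get the second session's value, with a note to recheck polarisation on the cortex.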